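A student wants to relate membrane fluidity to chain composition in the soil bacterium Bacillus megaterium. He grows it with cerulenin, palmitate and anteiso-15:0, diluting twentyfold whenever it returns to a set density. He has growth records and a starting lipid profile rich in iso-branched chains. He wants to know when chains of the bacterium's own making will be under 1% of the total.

Let f be the native fraction and D the dilution factor. After regrowth, 1/D of the lipid is inherited and the rest is new. If the cells synthesize a share s of that new lipid, then

f(next) = f/D + s(1 − 1/D).

With s = 0 and fully native starting cells, n passages give D^(-n), or 0.25% after two. With constant s, however, f approaches s. If s declines during adaptation, that decline sets the pace.

This mechanism is unconfirmed, but it could explain why B. subtilis can require five to eight passages to adapt and clear its native chains. B. megaterium may differ.

Because density readings do not reveal s, the student must measure f. At each passage, he should quantify methyl esters by GC/MS, following unsupplied species such as iso-branched chains. Feeding labeled fatty acids lets him count homemade palmitate and anteiso-15:0 too.

He should also inoculate a companion culture with fresh, titrated cerulenin and no fatty acids. Growth exposes a failed block, while its absence cannot prove s is zero. He continues until f is below 1%, rechecks the inhibitor at any plateau, and verifies the final harvest.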